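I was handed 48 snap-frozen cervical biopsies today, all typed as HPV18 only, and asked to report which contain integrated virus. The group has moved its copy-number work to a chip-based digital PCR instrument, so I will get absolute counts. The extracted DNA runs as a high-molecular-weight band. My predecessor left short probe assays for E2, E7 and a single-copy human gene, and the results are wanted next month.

I should build long assays across the entire stretch from E1 to L1 before using up these samples. Digital counting improves precision, but a genome broken in L2 still lights up an E2 partition. With the inherited assay I could miss something like one integration in four, however tight the counts looked.

First, I will design HPV18-specific primers and hydrolysis probes for five tiles of 1–2 kb, covering E1, E2, E4/E5, L2 and L1. This deserves most of my effort, since any gap is somewhere a break can hide. I also need an equally long E6/E7 reference. Against the short E7 assay, ordinary shearing would look like integration.

Second, I must establish that products this long amplify on our chips. The approach comes from qPCR, and I cannot assume it transfers. I will extend the elongation step, run each assay separately on dilutions of intact template, and check recovery and separation of positive from negative partitions. If that fails, I will use qPCR with individual standard curves.

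Third, I will divide each tile's Poisson-corrected concentration by the reference concentration and take the minimum. One tile at 0.5 and four at 1.0 would average 0.9, nearly erasing the break.

Fourth, I will provisionally label minima under 0.1 integrated, 0.1–0.9 mixed and over 0.9 presumed episomal. Intact controls, extracted like the biopsies and measured repeatedly, will tell me whether 0.9 needs lowering.

Fifth, I will calculate copies per cell as 2 × E6/E7 ÷ the human gene count. Negatives above about 40 get a flag, since episomes could be swamping an integrant.

Finally, I will sequence junctions in a subset to see whether they match the depleted tiles. Ligation-mediated PCR also misses junctions, so disagreements get a repeat with fresh DNA and another restriction enzyme. My report will note that full-length tandem integrants and deleted episomes can still be misread.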